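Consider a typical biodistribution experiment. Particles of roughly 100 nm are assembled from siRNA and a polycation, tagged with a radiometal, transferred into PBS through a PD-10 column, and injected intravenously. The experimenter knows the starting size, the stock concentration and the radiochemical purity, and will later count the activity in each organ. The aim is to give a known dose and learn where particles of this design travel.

A counter records label regardless of what carries it. If a fraction f of the injected activity is in aggregates, then

observed lung uptake = (1 − f) × P + f × A,

where P and A are the lung uptakes of single particles and aggregates. Micron-scale objects can be trapped in capillaries, so A can greatly exceed P. Measuring P requires f to be near zero.

Injecting the column pool assumes this condition. Yet desalting can itself generate aggregates, plausibly through resin contact and weakened charge repulsion in PBS. Their removal must therefore follow the column, and a 0.22 µm pore lies conveniently between the two sizes. Because light scattering overweights large objects, removal costs less than their signal suggests, typically around 20% of the material.

Next, delivered amount equals concentration × volume. Both column and membrane alter concentration, with an overall drop that can be about twentyfold, so only the final value is usable. The procedure follows.

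1. Condition the column with about 25 mL PBS, load, and elute in roughly 0.2 mL portions.
2. Merge those richest in both radioactivity and particle signal, totaling about 1 mL.
3. Filter through sterile 0.22 µm PVDF.
4. Determine the filtrate's activity per milliliter and its concentration C, calibrated with identical particles. Check purity by thin-layer chromatography.
5. Inject V = dose per kilogram × body mass ÷ C, provided V is permissible and supplies sufficient activity, plus sufficient iron for any MRI.

Test the assumptions beforehand with stable metal, sizing after labeling, desalting and filtration. Require one final population, polydispersity below about 0.3, and free siRNA on agarose only with heparin. The separation fails for particles nearing 200 nm, so minimize chelator loading, which can enlarge them. Experience covers one platform and the organ-level benefit is inferred, so measure recovery for each formulation.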